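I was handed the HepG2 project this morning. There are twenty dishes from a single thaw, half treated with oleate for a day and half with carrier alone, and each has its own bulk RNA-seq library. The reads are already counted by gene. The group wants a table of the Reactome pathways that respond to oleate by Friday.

A rushed table could list pathways that merely contain a few abundant, changed genes. Sister dishes often vary so little that signal-to-noise grows with count, and gene-set enrichment analysis (GSEA) with label shuffling mistakes those extremes for enrichment.

I'll see whether edgeR dispersions approach 0.01 or lower, then boxplot (mean difference)/(sum of SDs) from normalized counts in 1,000-gene abundance bins. If the boxes fan out beyond a few tens of reads, I'll run classic, unweighted preranked GSEA on all expressed genes. Since that overlooks gene correlation, I'll also put the main hits through camera.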